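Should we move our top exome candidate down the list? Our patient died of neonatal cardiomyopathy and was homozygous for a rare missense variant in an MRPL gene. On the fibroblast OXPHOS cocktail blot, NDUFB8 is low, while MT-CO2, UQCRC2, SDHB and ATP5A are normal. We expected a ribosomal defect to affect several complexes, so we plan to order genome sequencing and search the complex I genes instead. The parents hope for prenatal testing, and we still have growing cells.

Keep the candidate, and measure COX4 and complex IV activity before you change its rank. Your argument assumes that complex IV is spared, but MT-CO2 can remain normal in fibroblasts with a severe mitoribosomal defect and real complex IV deficiency. You may have exactly the combined deficiency you expected, so do not enter this blot as evidence against pathogenicity.

1. Probe independent lysates for nuclear-encoded COX4 alongside several controls. At about 17 kDa it lies near NDUFB8, so use a second membrane or a different host species and fluorescence channel. It must not serve as your loading control.
2. Order respiratory chain enzyme assays. Complex IV activity below the reference range means deficiency, regardless of the bands. Either marker falling reproducibly below the control range means reduced abundance. Sparing requires normal activity and several normal subunits.
3. If you can, obtain whole-cell proteomics. Plot log2(patient/control mean) for each subunit, grouped by complex and by large and small mitoribosomal subunit. Look for whole groups moving down while complex II holds steady. A large-subunit defect may lower both ribosomal groups.
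4. Test causation by transducing patient and control cells with wild-type cDNA or a control vector. Calculate patient/control ratios within each vector. Deficits due to this gene should improve only with the cDNA, although an already normal MT-CO2 may not move. Include uncoupled respiration, because maximal respiration and spare capacity can recover more clearly than basal respiration.

Preserved MT-CO2 has been described in very few patients, and nobody knows how often it misleads. COX4 is not guaranteed to reveal every defect either, which is why you need the activity measurement. Even normal results would apply only to fibroblasts, since the heart may be more affected. Until these tests are back, tell the clinical team that complex IV is undetermined and the variant remains a candidate.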